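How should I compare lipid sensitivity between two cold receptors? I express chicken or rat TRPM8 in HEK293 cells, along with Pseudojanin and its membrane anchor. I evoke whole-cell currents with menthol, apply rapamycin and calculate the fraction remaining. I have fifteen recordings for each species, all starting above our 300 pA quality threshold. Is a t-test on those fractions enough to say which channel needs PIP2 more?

First find out whether your starting currents were intact. Pseudojanin (PJ) works even without rapamycin, probably reaching the membrane from the cytosol. With the anchor present, it can nearly silence a sensitive channel like KCNQ1/KCNE1. Your fractions would miss such a loss and could rank the species backwards. Reports are mixed and channels differ, so you need to test this for TRPM8.

For each species, compare PJ plus anchor against catalytically dead PJ plus anchor, with no rapamycin. Include channel-only and anchor-free PJ groups to assess construct and anchor effects. Drop the 300 pA threshold, which rejects the most suppressed cells, and pick 10–25 per group by fluorescence.

Measure menthol-evoked current at the same voltage, temperature and time after break-in, then divide by capacitance. Basal inhibition is 1 − (mean active density / mean dead density).

Where densities agree, go ahead with your fractions, alongside time-matched dead controls. Where active PJ has lowered the density, report that reduction and state that the fraction applies only to what was left.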